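This method is for live imaging of intracellular Pseudomonas aeruginosa when comparing strains with and without a type III secretion system (T3SS). The obvious approach is to kill extracellular bacteria and then induce GFP from a pBAD plasmid with arabinose in every strain. However, in cultured corneal epithelial cells, fewer secretion-competent PAO1 bacteria show cytoplasmic spread with this label than with a T3SS-promoter GFP reporter. A null mutant lacking the T3SS activator ExsA stays in vacuoles, so a shared inducible label probably understates the difference in location between strains. Wild type kills host cells at a similar rate under either label, so its killing rate will not reveal the problem.

Arabinose combined with pBAD-GFP lowers effector secretion in broth. It probably also lowers T3SS activity during infection, limiting spread. The labels also reveal different populations: the reporter misses bacteria whose T3SS is off, which could itself make spread look more common.

Give secretion-competent strains, including effectorless mutants, the T3SS reporter, and describe the results as applying to T3SS-expressing bacteria. The null mutant cannot activate that reporter, and pBAD-GFP is one way to label it.

One workable schedule is to infect at a multiplicity of 10 and, at 3 hours, change to medium containing 200 µg/mL amikacin and 0.8 µg/mL propidium iodide. At 3.5 to 3.75 hours, bring the null mutant's wells to 1% arabinose. Image hourly from 4 to 20 hours, analyzing only invaded cells.

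The reductions in secretion and visible spread are established for PAO1 with one pBAD-GFP construct. With other strain backgrounds or host cells, use the reporter anyway as a cheap precaution, and check before relying on a lower arabinose dose or another inducible construct.

A shared inducible label is reasonable when every strain lacks the T3SS, or when induction leaves both secretion and spread intact. To check this, grow plasmid-free, reporter and pBAD-GFP wild type, each with and without arabinose, for 5 hours at 37°C in tryptic soy broth containing 100 mM monosodium glutamate, 1% glycerol and 2 mM EGTA to trigger secretion. Compare supernatant proteins on a gel, normalized to culture density, and score spread in matching infections with one GFP-independent staining method that distinguishes intracellular from extracellular bacteria.

By default, use the T3SS reporter for secretion-competent strains and reserve arabinose induction for the null mutant.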